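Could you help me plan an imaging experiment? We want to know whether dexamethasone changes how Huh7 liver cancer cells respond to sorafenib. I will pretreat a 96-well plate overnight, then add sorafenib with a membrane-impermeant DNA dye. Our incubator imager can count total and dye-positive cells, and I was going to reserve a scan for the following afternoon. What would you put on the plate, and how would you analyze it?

The difference in death between pretreated and control cells can change sign during an exposure. With erastin in a human kidney tubular line, dexamethasone raises death at 16 h and lowers it at 24 h. It also protects those cells from sorafenib at 24 h. A reversal has not been established for sorafenib or liver cells, but your imager makes checking easy.

1. Fix the pretreatment, for example at 1 µM for 16 h, and match the solvent in control wells.

2. Give both arms sorafenib-free wells and separate rescue wells containing 1 µM ferrostatin-1 or 50 µM deferoxamine. Call the death ferroptosis only if both inhibitors rescue.

3. Scan repeatedly. Compare the dye-positive percentages when killing first appears and when it is widespread in vehicle-pretreated wells, letting your cells set those hours.

4. Run three independent platings and give the direction for each time. If it never flips, examine one more scan, earlier for protection alone and otherwise later.

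Replace your afternoon slot with scans every four hours, continuing past widespread control death.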